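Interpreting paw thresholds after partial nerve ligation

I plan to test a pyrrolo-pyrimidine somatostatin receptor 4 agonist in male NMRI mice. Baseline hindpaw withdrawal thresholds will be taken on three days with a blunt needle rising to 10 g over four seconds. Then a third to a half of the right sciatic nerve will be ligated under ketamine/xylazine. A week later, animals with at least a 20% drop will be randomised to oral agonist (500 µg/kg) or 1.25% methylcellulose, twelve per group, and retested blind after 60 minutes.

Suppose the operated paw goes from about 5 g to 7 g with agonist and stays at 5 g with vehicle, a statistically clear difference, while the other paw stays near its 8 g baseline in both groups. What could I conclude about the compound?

The needle measures time as well as force. At 2.5 g per second, a rise from 5 g to 7 g means withdrawing 0.8 seconds later, so an agonist that also sedated the mice or slowed their movement could imitate pain relief. Such slowing should affect both hindpaws, however. The same delay would carry the uninjured paw from 8 g to about the 10 g limit, and even half of it would give 9 g. That paw has room to rise and stays at 8 g, making sedation an unlikely explanation.

Ketamine and xylazine do more than anaesthetise, since both are analgesic and ketamine can dampen the development of sensitisation. Their acute effects are long gone after a week, though. Both groups received them, and hypersensitivity was confirmed before randomisation, so they cannot reasonably produce a 2 g difference after dosing.

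The dosing procedure could also contribute. Restraint and gavage can cause stress analgesia, and repeated probing can alter responses, but vehicle animals experience all of this and remain at 5 g. Their stability also excludes appreciable rebound from selecting animals with low readings. Methylcellulose itself is essentially unabsorbed. Its viscosity might slow drug uptake, which would affect the size of the response at 60 minutes without creating one.

The supported conclusion is that a single oral dose of 500 µg/kg reduces established mechanical hypersensitivity after partial sciatic ligation in male NMRI mice. At one hour it restores about 2 g of a 3 g deficit, roughly two thirds, without changing the normal threshold of the other paw. This is an antihyperalgesic effect with no sign of general suppression of withdrawal. Its duration, its dose dependence and any relief of spontaneous pain remain untested, and attributing it to somatostatin receptor 4 would require showing that it disappears when that receptor is deleted or selectively blocked.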